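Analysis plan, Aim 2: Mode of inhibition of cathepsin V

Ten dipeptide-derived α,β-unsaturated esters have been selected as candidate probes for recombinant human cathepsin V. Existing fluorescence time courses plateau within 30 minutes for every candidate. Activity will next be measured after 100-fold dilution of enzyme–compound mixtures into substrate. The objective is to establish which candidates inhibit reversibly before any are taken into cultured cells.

Classification will rest on the change in recovery between 1-hour and 12-hour preincubations, subject to reagent stability. Plateau times will not determine incubation length, because these esters may inhibit hours before becoming irreversible. Recovery is defined as the final rate divided by the rate of an age-matched vehicle control. Only substantial, stable recovery will be scored as reversible over the interval. Consistently negligible recovery will be scored as irreversible on that timescale, and recovery approaching zero as provisional slow inactivation, both pending native mass spectrometry. Unfinished declines will prompt later sampling.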